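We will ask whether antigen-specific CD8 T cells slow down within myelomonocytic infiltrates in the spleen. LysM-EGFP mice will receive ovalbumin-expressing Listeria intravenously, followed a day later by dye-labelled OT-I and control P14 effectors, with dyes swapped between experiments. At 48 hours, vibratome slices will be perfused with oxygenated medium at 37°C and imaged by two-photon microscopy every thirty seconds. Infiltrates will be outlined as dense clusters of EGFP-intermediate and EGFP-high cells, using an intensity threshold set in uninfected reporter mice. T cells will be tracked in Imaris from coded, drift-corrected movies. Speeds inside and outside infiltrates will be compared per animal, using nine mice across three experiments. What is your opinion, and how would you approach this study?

A T cell could slow inside an infiltrate because it recognizes antigen, or simply because the tissue is crowded, damaged or rich in chemokines. The P14 effectors let us separate these explanations, since they share the surroundings without recognizing ovalbumin. The informative result is therefore whether OT-I cells slow more than P14 cells, inside relative to outside, within each animal.

The reporter needs a closer look because we are carrying a threshold from healthy spleen into infected spleen. Neutrophils are normally brighter than monocytes, and infection can blur that distinction by recruiting immature and activated cells. That would matter if we were assigning cell types by brightness. Here we pool intermediate and high cells and call them myelomonocytic, so movement between those classes changes little. Resident red pulp cells also express EGFP, but requiring dense clusters helps distinguish infiltrates from that background.

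Slices lose their blood flow, which would undermine a study of recruitment. We are measuring crawling by cells already in the tissue, however, and warm, oxygenated perfusion supports that. Slicing also exposes white pulp lesions that are difficult to reach through the capsule, while P14 movement reports on tissue health. Dye dilution could hide dividing OT-I cells, but the short interval after transfer should allow only a few divisions, usually leaving them trackable. Swapping dyes addresses differences in toxicity and detection. At roughly ten micrometres per minute, a cell travels about five micrometres between frames, which is manageable for tracking, and drift correction keeps arrested cells from appearing mobile.

I would go ahead as planned, and I am reasonably confident that the design answers the question. Extra slowing of OT-I cells would support antigen-dependent deceleration within infiltrates, without identifying which cell presents the antigen. Similar slowing of both populations would more likely reflect the local environment.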